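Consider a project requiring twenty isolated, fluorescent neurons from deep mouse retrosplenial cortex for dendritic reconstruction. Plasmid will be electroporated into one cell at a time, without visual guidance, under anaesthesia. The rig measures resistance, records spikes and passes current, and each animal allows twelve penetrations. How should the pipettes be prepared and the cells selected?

Although the electrode is extracellular, the cell will not remain sealed against it. During any delivery through membrane pores, the vehicle has access to the interior, where a mixture harmless from outside may disrupt ion gradients.

The obvious vehicles here, saline and ACSF, allow neurons to be detected yet leave practically none labelled. The ionic explanation is untested, and the observation comes from a single laboratory, but choosing either risks a whole series of empty brains.

The default is therefore internal solution. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, adjusted to pH 7.3 and 290 mOsm. Add fluorescent dye and 50–300 ng/µl plasmid, and filter. Search at 15 mbar, advancing 2 µm per second, until resistance rises over consecutive steps to 8–10% above baseline. Release the pressure without suction and record for one or two minutes. If the cell is silent, inject single 2–5 ms pulses of 10–200 nA, moving on if it never fires. Electroporate confirmed neurons at about −12 V, with 0.5–2 ms pulses at 50 Hz for one second.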